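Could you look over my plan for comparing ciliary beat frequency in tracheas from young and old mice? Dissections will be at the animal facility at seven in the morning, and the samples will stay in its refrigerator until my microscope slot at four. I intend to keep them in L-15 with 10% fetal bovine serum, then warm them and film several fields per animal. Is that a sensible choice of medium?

Yes, it is. Complete medium becomes a needless expense when mouse trachea is kept warm for frequency measurements within twelve hours, where sodium chloride, potassium chloride and glucose appear to do as well. Your samples, however, will spend nine hours refrigerated. Over six to twelve hours in the cold, L-15 with serum preserves motility, while glucose-free salts do not, and the evidence for the glucose recipe covers only warm storage. Give both age groups equal storage and rewarming times, film at 37.5 °C, and go ahead with the medium you chose.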